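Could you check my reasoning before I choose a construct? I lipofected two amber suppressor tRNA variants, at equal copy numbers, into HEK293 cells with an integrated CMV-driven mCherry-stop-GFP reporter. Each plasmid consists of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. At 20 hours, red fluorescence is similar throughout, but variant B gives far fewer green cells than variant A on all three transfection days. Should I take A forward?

Readthrough reflects how much working tRNA a cell makes, and that output can fall when a strong Pol II cassette shares the tRNA's plasmid. Your CMV cassette is in a chromosome, and your plasmids carry only bacterial elements besides the tRNA gene, so that concern does not apply. Make the usual comparison. Gate live single cells, set the green threshold with mock-transfected reporter cells, and compare the green percentages, pairing the variants by day. A consistent advantage means that A is the more effective construct under these conditions, so take it forward.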